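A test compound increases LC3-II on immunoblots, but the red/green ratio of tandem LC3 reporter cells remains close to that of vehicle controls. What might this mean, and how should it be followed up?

My first suspicion would be a partial block in degradation that the reporter is missing. A block should lower the red/green ratio, but may not if basal flux is low or both colours accumulate. Modest induction is also plausible, since LC3-II can rise hours before the ratio does, and mCherry degradation can offset GFP quenching. Less likely explanations are LC3 lipidation on single membranes (CASM), especially if the compound is a lipophilic weak base, or compound fluorescence masking a shift.

I would follow up in this order:

1. Compare each colour separately with vehicle in live-cell flow data. Loss of GFP (autolysosome formation) and mCherry (degradation) suggests induction, while a rise in both suggests a block. mCherry does not shift in every system, so check it with the controls below. If it does, correct for nonspecific effects by dividing each colour's fold change by that in identically treated cells expressing mCherry-GFP without LC3.
2. Check the reporter's range with 250 nM Torin 1 and 100 nM bafilomycin A1. Run the compound alongside at about 2, 6 and 24 hours, matching the cells and dose to the blot, and include treated parental cells to reveal fluorescence. If Torin barely changes either colour, sort for lower expression.
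3. Blot vehicle and compound with and without saturating bafilomycin for the final 2 to 4 hours, in three independent experiments. This is the most informative test. A larger bafilomycin-dependent gain in LC3-II than with vehicle supports induction, while a smaller gain suggests impaired degradation.
4. Combine the compound with Torin in the reporter cells. Suppression of the usual GFP loss exposes a block that basal conditions can hide.
5. Image the cells and probe for p62. Mostly yellow puncta with rising p62 suggest a block. More of both yellow and red-only puncta with falling p62 suggest induction, which can leave the whole-cell ratio nearly unchanged. Check SQSTM1 mRNA if p62 rises, because stress also induces its transcription.
6. If LC3 forms rings on swollen vesicles, or bafilomycin pretreatment reduces the response, test FIP200 or ATG13 knockout cells. Lipidation that persists in these points to CASM.

If the results favour a block, LysoTracker and DQ-BSA will help separate lysosomal dysfunction from a fusion defect. If they remain ambiguous, use HaloTag-LC3 processing as an independent flux measurement, and meanwhile describe the finding as LC3-II accumulation.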